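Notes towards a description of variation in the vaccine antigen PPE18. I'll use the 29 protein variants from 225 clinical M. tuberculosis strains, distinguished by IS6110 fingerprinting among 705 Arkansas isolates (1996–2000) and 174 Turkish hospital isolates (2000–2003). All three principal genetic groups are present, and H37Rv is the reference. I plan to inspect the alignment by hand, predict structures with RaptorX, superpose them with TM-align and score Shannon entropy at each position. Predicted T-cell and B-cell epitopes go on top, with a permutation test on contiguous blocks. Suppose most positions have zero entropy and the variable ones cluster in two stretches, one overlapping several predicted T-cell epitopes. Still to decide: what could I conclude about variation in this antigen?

First, could two older regional collections give the wrong picture of which positions vary? The relevant sample size is 225 strains, with the 29 variants being what those strains yielded. Fingerprinting reduces repeated counting of the same outbreak, and the strains come from two distant populations and span all three principal genetic groups. Treating them as roughly independent, a substitution carried by 2% of strains in these populations would have about a 99% chance of appearing at least once. Age matters little, because M. tuberculosis accumulates very roughly half a substitution per genome per year, so a few decades will barely alter a single gene.

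Wider sampling would add rare substitutions and some specific to lineages poorly represented here, and it would shift allele frequencies. It could not erase the variation already observed. To overturn the overall pattern, the missing strains would have to vary extensively across regions that stayed unchanged in all three groups, which is unlikely. The collection is adequate for this description.

Zero entropy means that no substitution was seen at that position in these strains. For the variable positions, I'll report the residues and the number of strains carrying each, then locate both stretches on the predicted structures. The block permutation will tell me whether the epitope overlap exceeds what chance placement of such stretches would give. Either way, I can list which predicted epitopes are altered and which are invariant.

I can conclude that PPE18 is conserved at most positions across a diverse set of clinical strains, with its variation concentrated in two stretches. One of these includes predicted T-cell epitopes, so some strains differ from H37Rv at sites that vaccine-induced T cells may recognise. Those variant peptides are the ones to prioritise for recognition assays, while invariant epitopes are the better candidates for broad coverage.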